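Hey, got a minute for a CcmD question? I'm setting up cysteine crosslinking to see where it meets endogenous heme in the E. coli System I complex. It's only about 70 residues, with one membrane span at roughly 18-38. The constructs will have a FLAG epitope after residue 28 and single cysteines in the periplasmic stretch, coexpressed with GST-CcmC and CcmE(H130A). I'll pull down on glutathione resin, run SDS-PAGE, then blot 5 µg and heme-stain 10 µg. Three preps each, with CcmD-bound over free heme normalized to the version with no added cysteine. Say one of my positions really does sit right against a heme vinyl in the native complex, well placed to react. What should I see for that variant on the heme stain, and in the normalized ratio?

The heme stain detects peroxidase activity wherever heme migrates. A signal at CcmD therefore requires the subunit to enter the membrane, join CcmC, bond to heme and survive the pull-down.

The tag position threatens the first step. Residue 28 is in the middle of the only membrane span, and FLAG, DYKDDDDK, inserts seven charged residues there. Burying these is very costly, and the roughly ten hydrophobic residues on either side are each too short to make a normal span. The likely result is failed insertion, degradation or misassembly, so the cysteine never reaches its native position. This is a much larger perturbation than a terminal tag, and every construct shares it, including the reference.

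The preparation could nevertheless look healthy. GST-CcmC can bind heme with CcmE without CcmD, and that noncovalent heme will be released by SDS and stain near the dye front. Its trailing edge could also contribute background where a protein of roughly 9 kDa runs. Dividing one background ratio by another would give an apparently respectable number.

Even the correctly chosen position should therefore show free heme but no CcmD-heme band above background, with a normalized ratio around 1, or an erratic one if the reference is near zero. The FLAG blot will probably show little or no co-purifying CcmD. This would be a false negative. Move FLAG to the cytoplasmic C-terminus, then confirm co-purification and restoration of cytochrome c maturation in a ccmD deletion with wild-type CcmE. In that construct, a reactive position should give a heme-stained band matching the FLAG band and a ratio clearly above 1.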